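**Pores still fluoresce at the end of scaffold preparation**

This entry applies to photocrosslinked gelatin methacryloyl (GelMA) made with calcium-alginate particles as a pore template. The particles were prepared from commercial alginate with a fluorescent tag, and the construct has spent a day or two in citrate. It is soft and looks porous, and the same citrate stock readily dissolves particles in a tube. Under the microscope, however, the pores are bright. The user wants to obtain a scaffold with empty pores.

**Likely cause.** The alginate has lost its calcium crosslinks but has not diffused out. Even low-viscosity grades can be around 170 kDa, and GelMA probably retains such long chains. The essential correction is to shorten them to about 16 kDa before use.

**Remedy.**

1. Heat aqueous sodium alginate (20 mg/mL) at 80 °C for three days, stirring it under a cover.
2. Dialyze against water with a 3.5 kDa cutoff, as 12–14 kDa membranes may let the product escape. Freeze-dry it. A 20 g batch takes 8–10 days, and smaller ones are quicker.
3. Dissolve it again at 20 mg/mL and gel it in 13 mg/mL calcium chloride. Blend for 30 seconds, spin gently for five minutes and pour off the liquid. Expect irregular particles up to about 400 µm.
4. Add 16 g of wet particles per gram of dry GelMA to 10% w/v GelMA containing photoinitiator.
5. Cast a 1 mm layer and hold it at 5 °C for 15 minutes. With LAP, cure for ten minutes at 365 nm and 10 mW/cm².
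6. Leach for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, whose phosphate also binds calcium. Rinse well.

**Verification.** Outcomes are inconsistent across laboratories, so confirm removal yourself. Image pilot discs containing fluorescein-labeled alginate before and after leaching, alongside an undegraded control, and concentrate on the center. If signal remains, prolong the leach and check chain length by gel permeation chromatography if you can. Expect a more than tenfold loss of stiffness, even when removal is incomplete. Pore interconnection needs its own test.

**Limits.** With embedded cells, stop at 20 minutes and accept residue, because 40 minutes or stronger citrate harms endothelial cells. The evidence for clearance is qualitative, allows for trace residue and sets no molecular weight threshold. Verify again for bigger constructs, denser matrices or different alginates.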